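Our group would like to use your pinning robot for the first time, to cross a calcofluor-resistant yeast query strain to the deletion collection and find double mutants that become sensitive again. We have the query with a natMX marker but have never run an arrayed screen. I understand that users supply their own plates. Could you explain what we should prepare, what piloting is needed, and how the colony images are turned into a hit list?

Start by checking your query's genotype, because natMX alone is not enough. For a standard synthetic genetic array against the MATa kanMX collection, it should be MATα with haploid selection markers, such as can1Δ::STE2pr-Sp_his5 and lyp1Δ in Y7092.

Confirm the compatible rectangular plates and pins with us before ordering. The collection occupies about 14 to 16 plates at 384 format per step, and takes roughly three to four weeks. You will need media for mating, diploid selection, sporulation, and haploid, kanMX and double mutant selection. Typical concentrations are 200 µg/mL G418, 100 µg/mL nourseothricin, and 50 µg/mL each of canavanine and thialysine. Use glutamate in synthetic media, since ammonium sulfate impairs antibiotic selection, and pour plates level.

Pilot one library plate through the whole procedure. Also pin query and wild type onto YPD buffered to pH 6 with 0, 10, 25, 50 and 100 µg/mL calcofluor. YPD can hide weak suppressors, and high doses can inhibit mutants with no extra chitin, so also try synthetic complete medium at around 50 µg/mL, buffered with 70 mM potassium phosphate, pH 7.0, to keep the dye dissolved. The best conditions depend on background, so include a weak suppressor if available (apl6Δ for a chs6Δ query) and choose the medium and lowest dose that separate it from the query. Pinned inocula are heavy, so spot test doses may not transfer.

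Pin the final double mutants in quadruplicate with and without dye, and photograph at 24 and 48 hours. SGAtools or gitter measures colony sizes. Correct for plate and edge effects, rank by the dye to no-dye ratio, and exclude poor growers and genes linked to the query or selection markers. Confirm hits by spotting beside the single deletions, then stain for chitin to distinguish restoration from general fragility.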